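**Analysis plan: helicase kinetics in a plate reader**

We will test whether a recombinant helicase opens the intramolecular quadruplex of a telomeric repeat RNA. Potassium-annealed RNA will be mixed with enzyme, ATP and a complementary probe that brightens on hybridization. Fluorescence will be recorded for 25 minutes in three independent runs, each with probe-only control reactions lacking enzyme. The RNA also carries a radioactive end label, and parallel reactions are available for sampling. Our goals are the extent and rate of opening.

The usual analysis subtracts the control and fits the fluorescence rise as unfolding. However, the probe captures RNA released from both intramolecular and intermolecular quadruplexes. The latter could generate the whole signal while the former stays intact, and subtraction cannot separate them. Our primary outcome will therefore be loss of the intramolecular species itself.

1. **Separate the species.** We will stop aliquots at time zero and throughout each reaction, including controls, and resolve them on native gels.

2. **Assign the bands.** We expect intramolecular RNA (M) to run fastest, followed by duplex (D) and intermolecular RNA (H). References will be folded RNA alone, preformed duplex and lithium-annealed RNA, where H should diminish. A slow band present without protein will not be scored as bound enzyme.

3. **Account for the whole lane.** We will calculate T = M + D + H, adding any further RNA species, then plot m = M/T, d = D/T and h = H/T with and without helicase.

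4. **Measure opening.** We will calculate U(t) = 1 − m(t)/m(0) and its equivalent for h.

5. **Apply the decision rule.** Across runs, m must fall, and fall further than with probe alone. A flat m will be reported as no detectable intramolecular unfolding regardless of fluorescence, and will prompt an activity check on a two-tetrad quadruplex.

6. **Estimate rates.** Each declining fraction will be fitted to f(t) = c + A·exp(−kt), with its apparent k reported beside its starting abundance.

7. **Trace the product.** We will compare the size and rate of the duplex gain with the separate losses in m and h. Fluorescence will stand in for intramolecular unfolding only if H is negligible throughout.

Evidence that helicases spare the intramolecular form is sparse, so we will assume neither outcome. We cannot detect opening that reverses before capture, and if the folds interconvert, our estimates will describe net change.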